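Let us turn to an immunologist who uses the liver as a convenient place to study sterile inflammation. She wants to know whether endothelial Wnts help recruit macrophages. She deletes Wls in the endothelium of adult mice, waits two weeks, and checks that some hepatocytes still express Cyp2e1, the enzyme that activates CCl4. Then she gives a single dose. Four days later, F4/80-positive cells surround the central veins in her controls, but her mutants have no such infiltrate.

The usual reading is that recruitment failed, but that assumes there were dead cells to attract macrophages. Her stain cannot guarantee this. After endothelial Wls loss, a liver can keep a few Cyp2e1-positive layers and show no damage at all. Even normal livers spare the outermost positive cells. Perhaps they activate too little CCl4, although that idea is untested.

So she must measure necrosis and day 2 ALT/AST in each genotype, against its own vehicle group. She should pilot an earlier bleed too, because the evidence for protection is thin. Could she borrow the answer from another zonation mutant? No, because deleting Rspo3 in stellate cells only reduces injury, and deleting it in endothelium leaves injury unchanged.

To study the response to damage, she should reverse her schedule. Using Cdh5-CreERT2, she gives CCl4 while zonation is normal, then tamoxifen daily for three days, treating Cre-only controls alike. Once enzymes and histology show comparable initial injury, a difference in macrophages can tell her something about the response.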